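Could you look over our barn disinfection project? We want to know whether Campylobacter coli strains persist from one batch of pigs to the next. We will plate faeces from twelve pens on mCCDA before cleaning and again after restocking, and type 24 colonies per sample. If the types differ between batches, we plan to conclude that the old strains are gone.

Comparing colony types is the natural first move, but it could hide persistence. In mixed chicken samples, dozens of picks often miss abundant Campylobacter types growing on the plate, and pigs may be no different. Whether or not growth rates explain this, absence from picks cannot establish that a strain has gone.

Deep-sequence a typing marker such as porA straight from both batches' faeces. After saving isolates, harvest each whole plate and sequence that to see what grows. Judge carry-over from the types shared in these profiles, taking their abundance from the direct reads.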